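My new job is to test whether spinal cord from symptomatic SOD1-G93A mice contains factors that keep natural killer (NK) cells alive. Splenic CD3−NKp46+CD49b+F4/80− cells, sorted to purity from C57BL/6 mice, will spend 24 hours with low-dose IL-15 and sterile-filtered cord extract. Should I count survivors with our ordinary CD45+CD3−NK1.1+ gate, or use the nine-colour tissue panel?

Naming cells by one marker under new conditions makes me pause, since other cells may share it. When rat fat cells are reprogrammed toward oligodendrocytes, the marker O4 also appears on incompletely converted cells and exaggerates success. Likewise, microglia and macrophages in SOD1-G93A cord can carry NK1.1, though accounts conflict and cord suspensions need checking.

But that mistake requires a second population in the tube. No cord cells pass the filter, and everything I plate has already been identified by other markers. The larger panel would have no myeloid cells to exclude. I'll use the ordinary gate with a viability dye and counting beads, and compare live cells per well between diseased and control extracts.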